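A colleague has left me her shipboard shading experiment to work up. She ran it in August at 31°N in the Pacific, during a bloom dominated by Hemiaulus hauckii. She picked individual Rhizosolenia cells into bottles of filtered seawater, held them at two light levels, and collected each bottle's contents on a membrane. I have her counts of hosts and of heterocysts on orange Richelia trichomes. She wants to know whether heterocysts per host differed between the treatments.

A rushed verdict that these are undercounts would throw away a usable experiment. The bloom's name did make me pause, because Richelia inside H. hauckii at that latitude can be red and effectively invisible on a membrane. For that host I would want fresh cells pressed open on a slide, with trichomes recognised by shape.

What went into her bottles, though, was hand-picked Rhizosolenia. Its symbionts show orange on filters even where those of H. hauckii do not. The surrounding bloom is no part of what she counted, so I can take her numbers as they stand.

I'll divide total heterocysts by total hosts for each bottle, keeping the empty hosts in the denominator. Then I'll calculate the mean at each light level and put a confidence interval on the difference. Bottles are my replicates, because she applied the shading to bottles.

When I write back, I'll describe this as a result about heterocyst numbers in Rhizosolenia. It won't tell her about the bloom's dominant diatom or how quickly nitrogen was fixed.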